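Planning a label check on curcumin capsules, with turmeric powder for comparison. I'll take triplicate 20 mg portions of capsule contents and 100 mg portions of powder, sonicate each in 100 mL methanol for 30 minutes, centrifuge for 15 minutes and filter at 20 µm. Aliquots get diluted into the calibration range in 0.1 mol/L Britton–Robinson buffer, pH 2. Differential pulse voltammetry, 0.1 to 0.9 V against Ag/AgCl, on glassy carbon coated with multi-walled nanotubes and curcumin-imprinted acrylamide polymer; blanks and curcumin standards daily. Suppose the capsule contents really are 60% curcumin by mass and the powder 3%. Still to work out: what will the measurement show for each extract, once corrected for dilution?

The curcumin first dissolves into methanol, reaching 0.12 mg/mL (about 326 µmol/L) from the capsules and 0.03 mg/mL (about 81 µmol/L) from the powder. Both are far below saturation. Thirty minutes of sonication should release nearly all of it, and it stays dissolved through centrifugation and filtration. Degradation during these waits should be slight away from strong light, since rapid breakdown needs neutral or alkaline water.

On entering pH 2 buffer, the molecule is stable but poorly soluble, so it could aggregate or stick to vessel walls. At a few micromolar, with some methanol carried over and prompt measurement, losses should be small and shared by matched standards. It therefore reaches the electrode intact and oxidises within the scan.

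There it is accompanied by related curcuminoids, which may add current. They could raise the result by roughly a few tens of percent at most, more probably in the powder, so a borderline label decision would warrant HPLC.

After correction for dilution, the extracts should read near 0.12 and 0.03 mg/mL. These correspond to 12 mg per capsule portion and 3 mg per powder portion, or about 60% and 3% by mass, with any curcuminoid bias being upwards.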